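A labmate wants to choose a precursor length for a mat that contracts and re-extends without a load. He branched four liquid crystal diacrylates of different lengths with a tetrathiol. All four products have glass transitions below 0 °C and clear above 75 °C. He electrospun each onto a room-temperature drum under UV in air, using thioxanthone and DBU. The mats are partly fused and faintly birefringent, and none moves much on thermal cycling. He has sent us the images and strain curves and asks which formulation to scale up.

These mats cannot yet rank the formulations. Fusion and faint birefringence suggest that the fibers relaxed before they gelled, so the strain curves may reflect slow curing more than network design. He should first try collecting at about 50 °C. Although cooling would slow flow, only crosslinking fixes these soft fibers, and warmth appears to favor curing over relaxation.

1. Prepare each oligomer with R = 2 × (moles of tetrathiol)/(moles of diacrylate oligomer) below 0.5. Begin near 0.3 g/mL in chloroform, allowing more branching and higher concentrations for shorter precursors.
2. Add 8–16% thioxanthone and 12–20% DBU by oligomer mass.
3. Hold the drum surface near 50 °C with an infrared lamp, below every uncured clearing point, and keep the chamber near 26 °C. Use 365 nm light at 0.4 W/cm² and a surface speed near 8 m/s.
4. Make matching unheated mats. The case for warming is qualitative and comes from one chemistry, so he needs to see whether it helps his.
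5. Wash the mats in dichloromethane, then inspect fiber shape by electron microscopy and alignment by polarized microscopy. Adopt the condition that preserves both.
6. Repeat the length series under that condition. Calculate the theoretical crosslink density as (4 − 3R)/(2Mn + RM), where Mn and M are the precursor and tetrathiol molar masses in g/mol. Multiply by 1,000 for mmol/g, and scan around 1 mmol/g and somewhat above. Expect much looser networks to lose alignment and much denser ones to stay aligned but hardly move, although his window may differ.
7. Measure reversible strain by load-free thermal cycling, and confirm orientation by X-ray scattering. A Hermans factor of roughly 0.5–0.7 indicates good alignment.

He should then scale up the formulation that gives the largest repeatable strain while keeping distinct fibers after washing.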